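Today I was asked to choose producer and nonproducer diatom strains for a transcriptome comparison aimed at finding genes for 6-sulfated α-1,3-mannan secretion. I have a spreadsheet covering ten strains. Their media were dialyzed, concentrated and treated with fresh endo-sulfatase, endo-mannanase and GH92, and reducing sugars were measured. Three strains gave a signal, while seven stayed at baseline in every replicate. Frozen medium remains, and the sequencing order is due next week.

These readings arise when enzymes cut whatever mannan they can in a mixture of everything dialysis retained. Other polymers in that mixture may stop them entirely, so a producer can read zero in every replicate. If I group strains now, I could be comparing producers with producers. I am relabeling all seven as inconclusive.

I will put 200 mL from each strain through anion exchange, starting with a 1.35 M NaCl wash and a 2.5 M elution. As these strains are new to me, I will keep every salt fraction and locate the mannose by acid hydrolysis. Then I will desalt and repeat the digestion beside heat-inactivated controls.

The reducing-sugar readout can stay, since it sees mannose-6-sulfate, the main product. Measuring free mannose would require a second, exo-acting sulfatase.

The evidence for inhibition is thin and the inhibitor is unidentified, so I will spike pure mannan into each negative eluate and into buffer. A weaker gain in the eluate means more cleanup. Only purified negatives with good spike recovery will join the comparison group as "not detected."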